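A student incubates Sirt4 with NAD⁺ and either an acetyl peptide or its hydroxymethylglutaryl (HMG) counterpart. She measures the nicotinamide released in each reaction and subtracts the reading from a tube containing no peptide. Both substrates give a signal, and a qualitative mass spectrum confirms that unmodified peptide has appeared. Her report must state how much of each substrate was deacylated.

**1. Which reading can she treat as a product concentration?**

Only the acetyl reading should correspond roughly one to one. The HMG peptide is a real substrate, but it also makes Sirt4 split NAD⁺ without completing deacylation. Taking that reading literally exaggerates the yield about two and a half times.

**2. Why do her blank and spectrum offer no protection?**

The extra hydrolysis requires peptide, so it never occurs in the blank. The spectrum establishes that some product exists, but says nothing about how much formed per nicotinamide.

**3. How should she obtain the yields?**

She should quantify modified and unmodified peptide in starting and final samples by calibrated HPLC, checking that loss matches gain. For each substrate, she calculates f = product formed / net nicotinamide over the same period, then multiplies later readings by f. Without HPLC, she may use 0.4 for HMG, so that 30 µM nicotinamide implies about 12 µM product. She should label this provisional, since the factor has had little testing and may differ for her peptide.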